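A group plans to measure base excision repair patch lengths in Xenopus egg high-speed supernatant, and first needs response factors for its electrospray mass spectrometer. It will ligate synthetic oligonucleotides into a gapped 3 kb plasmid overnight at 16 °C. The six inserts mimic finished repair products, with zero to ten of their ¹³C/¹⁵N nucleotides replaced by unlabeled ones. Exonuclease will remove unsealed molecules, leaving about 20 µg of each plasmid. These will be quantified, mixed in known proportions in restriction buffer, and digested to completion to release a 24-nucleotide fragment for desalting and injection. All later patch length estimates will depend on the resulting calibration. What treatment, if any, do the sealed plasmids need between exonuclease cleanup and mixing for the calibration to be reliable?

Your calibration needs the assigned plasmid proportions to equal the proportions of intact fragment injected, so a treatment is worthwhile only if it protects that relationship.

Topology should not disturb it. The ligated circles will be largely relaxed, unlike native plasmid, but complete digestion releases the same fragment either way. Incomplete ligation is handled by removing unsealed molecules before quantification. The inserts differ only in isotopes, so they should digest and desalt alike, and their carbon and nitrogen labels will not exchange. Leftover ligase has little opportunity to act without its cofactor.

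The less secure assumption is that the exonuclease step leaves only inert, clean circles. Sealed plasmids resist the enzyme because they have no ends, but restriction digestion creates ends in a magnesium-containing buffer. Any surviving exonuclease could then trim or destroy the 24-nucleotide fragment. Loss after mixing should affect all six species similarly, but would cost signal and could complicate the spectra.

The digestion products pose a greater risk to accuracy. Free nucleotides and short oligonucleotides still absorb at 260 nm. If ligation efficiency differs among the six reactions, each preparation could be overestimated by a different amount. The resulting calibration could be perfectly reproducible while its response factors partly reflected ligation yield.

One ordinary purification addresses both problems. Stop the exonuclease with EDTA, pass each preparation through a silica column with a chaotropic binding buffer, and only then quantify and mix. Heat inactivation alone would leave the nucleotides behind. If your cleanup already includes such a purification, add nothing. As one precaution, quantify all six together with a double-strand-specific dye, so that residual nucleotides do not count.

I am fairly confident that this is sufficient, with no supercoiling or other conditioning, and I expect nearly equal response factors once overlapping isotope envelopes are accounted for.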